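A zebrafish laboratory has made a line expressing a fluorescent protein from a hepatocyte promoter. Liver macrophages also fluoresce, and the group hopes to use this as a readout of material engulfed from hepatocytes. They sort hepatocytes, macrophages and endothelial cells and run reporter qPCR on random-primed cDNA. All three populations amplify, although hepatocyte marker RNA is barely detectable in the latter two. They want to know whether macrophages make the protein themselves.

Measure sense and antisense reporter RNA separately before interpreting the macrophage signal. The reason follows from how cDNA is made.

Suppose a sample contains S sense copies and A antisense copies. Random primers copy both, and PCR produces identical amplicons, so the signal roughly tracks S + A. Only S encodes protein, and a large sum is compatible with S being zero.

Two unknowns require two measurements. Reverse transcription with only the reverse primer yields R ≈ S + B, where B is self-primed background. The forward primer alone yields F ≈ A + B. Enzyme without primer estimates B. After converting Ct values to copies with standard curves, S ≈ R − B and A ≈ F − B. Report S and S/(S+A) for each population, using tagged primers if B is substantial.

Promoter identity cannot supply S. In mouse thymus, ordinary qPCR confines RIP-OVAhi signal to mature medullary epithelium but finds RIP-mOVA signal in several presenting subsets, including dendritic cells, possibly through antisense transcription.

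This fish may differ, so validate with nontransgenic siblings and in situ detection of sense RNA. Fluorescent macrophages lacking sense transcript would support uptake.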